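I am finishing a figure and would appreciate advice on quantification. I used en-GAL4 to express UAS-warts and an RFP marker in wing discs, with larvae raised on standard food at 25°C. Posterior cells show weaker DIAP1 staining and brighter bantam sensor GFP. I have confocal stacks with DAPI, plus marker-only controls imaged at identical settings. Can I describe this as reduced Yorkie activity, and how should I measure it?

Measure each signal as a posterior-to-anterior ratio within the same disc, then compare those ratios with your marker-only controls. This removes most staining variation and accounts for normal differences between compartments.

DIAP1 and bantam can mislead when growth is altered through TOR. Rheb, for instance, lowers both without detectable loss of Yorkie activity, and such experiments need transcriptional reporters and sometimes enhancer occupancy. Your transgene is Warts, the Hippo pathway kinase that directly phosphorylates and inhibits Yorkie. For that manipulation, both remain useful readouts, so the usual analysis applies.

1. Outline the posterior pouch from RFP and a comparable anterior region, without looking at the two measured channels. Match their positions relative to the dorsoventral boundary, because both signals are patterned.
2. Choose equivalent optical sections through the living epithelium. Use DAPI to exclude condensed nuclei and basally extruded debris, since Warts overexpression can kill cells.
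3. Check that neither channel is saturated, subtract background and record mean intensity. Means matter because the posterior compartment may be smaller, which would lower its total signal regardless of expression.
4. Divide the posterior mean by the anterior mean for each channel. Treat each larva as one replicate, averaging its discs if you imaged both.
5. Plot all ratios and compare genotypes, for example with Welch's t-test on log ratios. Give the effect size and confidence interval.
6. Explain in the legend that bantam represses the sensor, so brighter GFP means less bantam activity.

If the DIAP1 ratio falls and the sensor ratio rises relative to controls, write that Warts overexpression reduced Yorkie activity, as shown by lower DIAP1 protein and bantam activity. The stacks you already have are enough for that figure.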